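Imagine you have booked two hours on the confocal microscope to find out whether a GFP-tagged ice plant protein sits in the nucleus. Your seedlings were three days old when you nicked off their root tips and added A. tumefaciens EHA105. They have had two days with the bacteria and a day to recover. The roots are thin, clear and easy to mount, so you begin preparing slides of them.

A cell glows only if it has taken up the T-DNA and expressed it, and in these seedlings that happens mostly in the cotyledons. Your cut makes more seedlings transform, but it does not tell you where to look. Roots come up blank by GUS staining, so you could spend your whole session searching them and wrongly blame the fusion. Mount cotyledons, with uninfected ones alongside to judge autofluorescence. The evidence here is narrow, so stain some whole seedlings given intron-containing GUS the same way, and let them guide your imaging.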